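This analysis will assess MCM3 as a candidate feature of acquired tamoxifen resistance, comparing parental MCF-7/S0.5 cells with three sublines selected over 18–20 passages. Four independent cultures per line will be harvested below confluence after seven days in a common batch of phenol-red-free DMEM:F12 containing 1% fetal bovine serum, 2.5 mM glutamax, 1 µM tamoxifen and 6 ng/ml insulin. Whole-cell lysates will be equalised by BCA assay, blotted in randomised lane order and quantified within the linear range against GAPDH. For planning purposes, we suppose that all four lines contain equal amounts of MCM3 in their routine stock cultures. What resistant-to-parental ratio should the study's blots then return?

Equal MCM3 in the stocks carries through to the blot only if the seven-day culture affects all four lines alike. The common medium contains 1 µM tamoxifen, in which the resistant sublines have been selected to grow. For the parental cells it is a new inhibitory treatment. With 1% serum and no phenol red, oestradiol is roughly picomolar or lower, so tamoxifen is in about a millionfold excess, ample to overcome its weaker receptor affinity. The small insulin supplement is unlikely to restore full growth.

The main risk is therefore a difference in proliferation created by the assay. MCM3 is an E2F-regulated replication licensing protein, and its synthesis falls as tamoxifen drives sensitive cells into G1 arrest or quiescence. That response takes roughly one to two days, leaving about five for the protein to decline. MCM proteins are fairly stable, so a brief exposure might matter little. However, with a rough effective half-life of one to three days, including dilution by residual division, five days allows about 70–95% of the fall towards the new level. If that level is a quarter to a half of the original, parental cells would retain roughly 30–65% at harvest, while the resistant cells would stay near their stock level.

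Harvesting below confluence prevents crowding arrest but does not prevent drug arrest. Equal protein loading and GAPDH normalisation will likewise preserve the difference, because MCM3 really has fallen as a share of parental protein.

The blots should thus return a resistant-to-parental ratio above one, plausibly around two and roughly 1.5–3, in all three sublines despite equal stock levels. This would reflect suppression in the parent and could be misread as acquired overexpression. Each line should be compared with and without tamoxifen, including parental cells in their routine drug-free medium, with EdU labelling to establish whether any MCM3 difference remains at matched proliferation.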